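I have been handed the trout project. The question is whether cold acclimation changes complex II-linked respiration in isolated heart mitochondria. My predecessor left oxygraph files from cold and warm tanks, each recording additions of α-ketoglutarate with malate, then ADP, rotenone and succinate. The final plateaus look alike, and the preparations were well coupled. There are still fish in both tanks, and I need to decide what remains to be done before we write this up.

Most people would first test the existing plateaus and report no acclimation effect, reasoning that rotenone cancels whatever came before it. I cannot assume that. Rotenone limits oxaloacetate production from malate, but aspartate aminotransferase keeps working:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Oxaloacetate strongly inhibits succinate dehydrogenase, and α-ketoglutarate pushes towards its formation. In mouse brain, that background can cost two-fifths or more of the succinate rate and hide a difference of about a fifth. Good coupling does not exclude this. The mechanism is inferred, and trout heart may behave differently, so I need to check my own material.

My essential change is to begin fresh runs with 10 mM glutamate and 2 mM malate, without α-ketoglutarate. I will add 2 mM ADP and 10 mM pyruvate and note the complex I-linked rate. Next come about 1.5 µM rotenone and 10 mM succinate, with doses checked by titration in trout. Once I have the plateau, atractyloside will give me the non-phosphorylating rate.

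A second aliquot of every preparation gets the old substrates. I will calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate) and see whether the tank comparison changes with background. Cold and warm fish could be suppressed unequally, so no single multiplier can repair the old files. For confirmation, I will repeat the glutamate run with succinate ahead of rotenone.

I will compare absolute rates alongside respiratory control ratios, which can miss a parallel fall in both states. If one group has a succinate-specific deficit, its complex I-linked and complex IV rates should hold while its ratio of complex I-linked to complex II-linked respiration rises. Blaming the enzyme would take a direct assay.

The tanks may still match. Until I know, I can report only succinate-supported respiration with α-ketoglutarate, malate and rotenone present, noting possible masking.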